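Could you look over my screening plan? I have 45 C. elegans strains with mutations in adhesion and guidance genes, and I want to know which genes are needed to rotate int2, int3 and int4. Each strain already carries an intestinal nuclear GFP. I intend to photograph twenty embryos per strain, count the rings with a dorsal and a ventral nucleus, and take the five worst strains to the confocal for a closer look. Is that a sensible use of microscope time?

Put membrane imaging into the first pass. A ring whose cells never left their starting sides can still have dorsal and ventral nuclei, so your plan could discard a strain in which almost every embryo is defective. Examining the hits later will never recover it.

1. Cross in an intestinal membrane reporter and a general membrane reporter of another colour.
2. Take confocal stacks at roughly 395–440 minutes, before movement interferes. Rotation starts near 340 minutes and is slow, so confirm the timing in wild type.
3. Reslice across each ring. Find your place using four-cell int1 and germ-cell-associated int5, which both turn little.
4. Set the midline using the ventral neurons and the hypodermis between the dorsal muscle quadrants. Then find both boundaries between the ring's two cells.
5. Score rotation when both boundaries have travelled the same way around the gut, roughly centring one cell dorsally and its partner ventrally. Boundaries still near the midlines mean failure, whatever the nuclei show. A single shifted edge or dorsal interdigitation does not qualify as rotation.
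6. Score direction separately, imaging about every eight minutes from before rotation to preserve cell identity. Normally the turn is clockwise from the anterior, with the right cell passing beneath the left dorsal muscles and the left cell crossing the ventral neurons.
7. List second rings with three or four cells separately as intercalation failures. A normal count by junction staining does not prove rotation, although a kinked anterior lumen near hatching supports a defect.

Start with stage-matched wild type, expecting some incomplete rings, and unc-6 or unc-40. In those mutants you should find that int3 and int4 almost always fail, while int2 turns about a third of the time, usually backwards. Nobody can give you a dependable correction for nuclear counts, because the error per ring and in your genotypes is unknown.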